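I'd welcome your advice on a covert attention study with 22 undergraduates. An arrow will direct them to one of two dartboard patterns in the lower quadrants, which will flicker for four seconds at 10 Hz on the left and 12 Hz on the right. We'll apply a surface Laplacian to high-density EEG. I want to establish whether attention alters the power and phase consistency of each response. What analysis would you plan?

Expect each response to peak across the midline from its dartboard, with the attention increase appearing on the dartboard's own side. Restricting the analysis to the strongest electrodes can miss that increase, even if you pool conditions to choose them, because it assumes that the effect sits at the peak.

Build each student's attended-minus-unattended maps of evoked power and inter-trial coherence, separately at 10 and 12 Hz. Then run a two-tailed cluster-based permutation test with 1,000 permutations, including every scalp electrode. Make that your primary test of attention.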